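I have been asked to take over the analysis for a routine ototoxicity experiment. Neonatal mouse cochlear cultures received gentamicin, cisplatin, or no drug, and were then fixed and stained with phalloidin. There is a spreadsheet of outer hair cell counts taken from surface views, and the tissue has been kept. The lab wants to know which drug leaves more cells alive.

What catches my eye is a cisplatin group scored with an actin stain alone. Cisplatin can leave a bundle standing after its cell body has gone. At around 5 μM for two days, I would expect this in somewhat under a tenth of cells, against only a couple of percent with gentamicin. The gentamicin counts are therefore probably adequate, while the comparison flatters cisplatin. Those rates rest on limited evidence, so our own tissue should settle the size of the error.

I'll have the stored cultures labeled for myosin VIIa and imaged through their depth, using equal lengths at matched locations. In individual optical sections, a bundle will qualify only if it joins a labeled body. Because I am comparing groups, the same rule goes for gentamicin and controls. I'll list bodiless bundles and bundleless bodies separately, then divide each drug's mean intact count by the control mean and multiply by 100, region by region.

Should restaining fail, I'll report bundle retention, note that it may modestly exaggerate survival after cisplatin, and subtract no guessed percentage.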